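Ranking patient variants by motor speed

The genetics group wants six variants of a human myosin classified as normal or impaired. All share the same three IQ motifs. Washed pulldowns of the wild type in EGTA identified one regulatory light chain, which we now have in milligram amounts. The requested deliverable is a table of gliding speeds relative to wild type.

A quick ranking with that chain alone could confuse incomplete necks with motor defects. Washing favors tight binders and can erase calmodulin even if it normally fills most sites in EGTA.

1. Compare pulldowns in 1 mM calcium and 1 mM EGTA against IQ-deleted controls, since calcium may expose calmodulin.
2. Regardless, titrate calmodulin (0–10 µM), regulatory chain, and both into wild-type EGTA assays. Rescue suggests vacancies, while slowing by regulatory chain suggests competition.
3. If both occur, rank variants in saturating calmodulin, with regulatory chain only coexpressed, to keep their necks properly filled.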